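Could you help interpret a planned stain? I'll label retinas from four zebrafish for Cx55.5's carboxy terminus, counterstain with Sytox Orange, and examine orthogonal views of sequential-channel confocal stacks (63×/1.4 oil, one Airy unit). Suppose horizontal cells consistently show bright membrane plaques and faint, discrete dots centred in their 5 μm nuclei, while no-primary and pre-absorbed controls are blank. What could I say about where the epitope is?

Let's sketch a 5 μm nucleus with a bright plaque just above it. Could that plaque make a false dot in the centre? At 1.4 NA and one Airy unit, our axial resolution is roughly 0.6 μm, perhaps 1 μm with aberration in tissue. The centre is about 2.5 μm from the nuclear edge, so several optical sections separate the two. A bright plaque can leave some haze at that distance, but it would be broad and strengthen towards its source. A compact dot that peaks inside the nucleus in both orthogonal views doesn't fit that pattern.

Next, could we be seeing Sytox in the antibody channel, or autofluorescence? Sequential acquisition limits crosstalk, and either source would also appear in our counterstained no-primary controls, which are blank.

We can therefore say that Cx55.5 carboxy-terminal immunoreactivity lies both in membrane plaques and inside horizontal cell nuclei. Pre-absorption ties the signal to antibodies recognizing that antigen, although assigning it definitively to the Cx55.5 gene product would take knockout tissue or an independent antibody. The nuclear dots are consistent with a separate carboxy-terminal fragment, but this stain alone doesn't distinguish a fragment from full-length protein.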